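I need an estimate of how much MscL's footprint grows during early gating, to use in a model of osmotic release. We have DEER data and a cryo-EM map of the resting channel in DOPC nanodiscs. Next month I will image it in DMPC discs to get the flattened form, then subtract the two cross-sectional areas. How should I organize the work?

Your subtraction needs an expanded state, and DMPC discs will probably give you another closed one. Thinness in bulk is a poor guide inside a scaffold. Use DSPC instead, assembling at room temperature, well under its 55 °C transition, and removing detergent at 4 °C. Support for this comes only from E. coli MscL, so check your preparation before imaging. Its DEER distribution should depart reproducibly further from the closed prediction than DOPC's does. Then classify without symmetry, select flattened particles, and treat their area gain as an approximate value for partial opening.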